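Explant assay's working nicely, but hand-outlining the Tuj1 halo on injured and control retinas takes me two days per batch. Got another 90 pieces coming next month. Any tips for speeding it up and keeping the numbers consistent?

Replace the outlining with a Fiji batch macro, so that all you do is review overlays. That should cut two days to a few hours.

1. Find the explant body on DAPI or brightfield by blurring, thresholding, filling holes and keeping the largest object.
2. On Tuj1, subtract background with a rolling ball of about 50 pixels and apply one threshold rule, such as a fixed multiple of the background noise. Avoid per-image Otsu, which shifts with the amount of growth and could bias injured against control.
3. Close the gaps between neurites with a fixed radius, starting around 20 µm, then fill holes, keep the region touching the explant and subtract the body. This approximates your hand-drawn halo.
4. Save halo area, body area and Tuj1-positive area outside the body, plus an overlay. Review these under coded filenames and log any corrections.

Before the new pieces arrive, tune it on a few old images and test it on about 20 others you've already outlined, including the sparsest injured ones. Check that any disagreement is similar in both groups, then freeze the settings.

If the injury is ischemic, first co-stain a few pieces per group for GFAP. More glia migrate out after ischemia, and some express Tuj1, which can enlarge the halo without extra axons. Other injuries may do this less. Keep area if glia contribute negligibly in both groups, and otherwise count thin, GFAP-negative fibers crossing a ring 200 µm from the edge.

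Stain injured and control pieces together, keep exposure constant, and average per animal. If uneven background defeats thresholding, train a pixel classifier in Labkit or ilastik, both free, and feed its masks into the same macro.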